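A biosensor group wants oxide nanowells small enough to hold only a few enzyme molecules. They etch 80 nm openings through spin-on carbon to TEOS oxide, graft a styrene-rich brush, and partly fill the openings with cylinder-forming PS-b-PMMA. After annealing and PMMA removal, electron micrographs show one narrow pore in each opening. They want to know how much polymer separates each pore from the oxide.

**1. Is the brush all that remains?**

Probably not. A brush that makes carbon PS-wetting can leave TEOS oxide PMMA-wetting.

**2. Wouldn't that oxide anchor the PMMA cylinder?**

Between PS-wetting walls, it collects a separate PMMA layer. The attached PS blocks pile up above, leaving a plug that can be tens of nanometers thick.

**3. How should the group proceed?**

Thickness depends on the process, so they should measure it by cross-sectional TEM. Before etching oxide, they should run directional oxygen plasma for that thickness divided by the in-hole rate, plus overetch.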